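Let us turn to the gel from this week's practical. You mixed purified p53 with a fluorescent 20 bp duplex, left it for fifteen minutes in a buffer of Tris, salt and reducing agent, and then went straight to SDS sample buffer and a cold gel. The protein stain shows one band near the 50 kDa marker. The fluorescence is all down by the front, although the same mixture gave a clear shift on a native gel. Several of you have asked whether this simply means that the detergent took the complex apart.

A short duplex can stay with p53 through cold SDS electrophoresis when the complex has first been mildly fixed with glutaraldehyde. That happens even though glutaraldehyde reacts poorly with duplex DNA. Had you treated your mixtures with 0.025% fixative for twenty minutes, we would be looking for fluorescence at the tetramer, around 260 kDa, and in the bands above it.

But consider what was in your tubes. You had protein, DNA, Tris, salt and reducing agent, and the next thing you added was SDS. Nothing there crosslinks the complex, and your single band at the monomer position agrees with that. So yes, the ordinary reading is right. The detergent unfolded the protein, the subunits separated, and the released duplex ran ahead.

Use this gel as you normally would, to judge the purity and subunit size of your protein. Take your evidence for binding from the native shift, and test its specificity with unlabelled specific and nonspecific competitors. Your two gels are consistent, and neither needs repeating.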